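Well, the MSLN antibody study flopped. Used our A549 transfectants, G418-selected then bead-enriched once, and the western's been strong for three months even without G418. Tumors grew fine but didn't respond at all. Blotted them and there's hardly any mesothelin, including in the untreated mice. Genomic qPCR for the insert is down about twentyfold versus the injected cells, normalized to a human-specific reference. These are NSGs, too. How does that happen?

Most likely you injected a mixed pool, and cells lacking the insert took over. One bead enrichment leaves negatives behind, and a western can stay strong on a minority of high expressers. The DNA drop means silencing alone can't explain it, and loss in untreated NSGs argues against antibody or immune selection. An unstable insert being shed is the runner-up.

1. Run surface MSLN flow on a vial frozen near injection, alongside parental A549. A sizable negative population supports takeover, while uniform staining points toward instability or strong selection of rare negatives.

2. Sort single positive cells and keep three to five clones that stay uniform for four to six weeks without G418 and grow at the parental rate. If the insert is unstable, remake the line with an EF1α lentiviral vector and sort twice.

3. Pilot two or three clones in three mice each, checking MSLN by IHC or flow at dosing size and endpoint. Use early passages, and confirm over 95% positivity on injection day.

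If expression still disappears, switch to an endogenous model such as NCI-H226, or OVCAR-8 if it needn't be lung. Don't write off the antibody, since these tumors had almost no target for it.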